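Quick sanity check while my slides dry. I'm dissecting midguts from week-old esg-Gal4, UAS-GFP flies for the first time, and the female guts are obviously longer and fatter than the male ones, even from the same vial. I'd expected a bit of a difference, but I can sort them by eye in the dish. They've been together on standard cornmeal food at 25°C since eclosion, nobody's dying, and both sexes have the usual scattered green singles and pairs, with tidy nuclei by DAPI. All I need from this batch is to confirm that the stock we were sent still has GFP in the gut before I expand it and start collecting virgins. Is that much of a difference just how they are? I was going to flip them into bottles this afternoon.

Yes, that's just how they are, so go ahead and flip them this afternoon. Female midguts are longer and wider than male ones to begin with, and mating makes them grow further by stimulating stem cell division. After a week together, being able to sort them by eye is normal.

Scattered green singles and pairs are what you want from esg-Gal4, which marks stem cells and enteroblasts. With that pattern in both sexes and tidy nuclei, the stock has passed your check.

As you expand it, keep a backup vial and check that any balancer markers match the label, since the common esg-Gal4 insertions are kept balanced. About 20 females and 10 males per bottle, flipped every two or three days, will avoid crowding. New adults should appear around day ten at 25°C. Clear the parents beforehand, then collect virgins within eight hours of each clearing at 25°C, or about sixteen at 18°C.

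For the real experiments, compare flies of the same sex, age and mating status. Mated females are the usual choice.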